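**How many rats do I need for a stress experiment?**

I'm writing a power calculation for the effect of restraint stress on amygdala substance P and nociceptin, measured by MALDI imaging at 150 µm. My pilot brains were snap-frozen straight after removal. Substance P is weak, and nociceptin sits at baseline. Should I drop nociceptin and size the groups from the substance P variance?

Redo the pilot before calculating anything. Your numbers probably reflect postmortem digestion, because peptidases outlast snap-freezing, and extra animals cannot restore lost peptide.

Get each fresh brain into a conductive heat stabilizer at 95 °C, consistently within a minute of decapitation. Run the full structure-preserving cycle, then freeze. This inactivates the enzymes, lifts many intact peptides about two- to sixfold, and can bring nociceptin into view. The minor tissue damage is fine for 150 µm pixels. The benefit differs among peptides, so take your means and variances from the new pilot.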